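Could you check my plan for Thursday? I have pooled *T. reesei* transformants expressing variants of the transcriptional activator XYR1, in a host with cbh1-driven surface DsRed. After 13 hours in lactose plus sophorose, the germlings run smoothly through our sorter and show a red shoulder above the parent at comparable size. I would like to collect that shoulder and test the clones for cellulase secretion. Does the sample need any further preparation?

A shoulder like yours arises when some variants drive the reporter's promoter harder soon after induction. Early sampling can hide gains in glycosylation, protein turnover or metabolism, which probably count only once export is intense. Those pools call for about 72 hours on cellulose and a protoplast sort. Yours varies a transcription factor, so germlings are suitable and wall digestion would needlessly cost survivors. Go ahead on Thursday. Gate against parent germlings induced in parallel, deposit the reddest singly, and verify their secreted endoglucanase against a marker-matched parent.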